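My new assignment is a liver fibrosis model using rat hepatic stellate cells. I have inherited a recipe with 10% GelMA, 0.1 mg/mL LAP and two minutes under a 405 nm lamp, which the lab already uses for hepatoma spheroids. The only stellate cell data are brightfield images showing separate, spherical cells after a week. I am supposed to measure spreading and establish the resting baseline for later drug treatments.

Before calling this a baseline, I need a live/dead stain. LAP and violet light together can kill pancreatic stellate cells at ordinary doses, probably through radicals, and their liver relatives might be vulnerable too. A spreading score would count dead cells as resting. Healthy tumor spheroids say little about stromal tolerance.

I will set up gel-free wells with no treatment, LAP, light, and both. Damage confined to the combination would implicate the photochemistry.

The remedy to try is loading the cells with N-acetylcysteine (NAC), since antioxidant in the precursor can hinder curing. I will incubate them in 5 mM NAC, from a pH 7 stock, for two hours at 37 °C. Then I will wash three times with PBS, harvest, embed and cure promptly.

Pancreatic cells treated this way survive better and interconnect within a week, although some still die. I cannot assume that carries over to rat liver, so I will cast gels with and without pretreatment and compare day 7 viability before scoring shape.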